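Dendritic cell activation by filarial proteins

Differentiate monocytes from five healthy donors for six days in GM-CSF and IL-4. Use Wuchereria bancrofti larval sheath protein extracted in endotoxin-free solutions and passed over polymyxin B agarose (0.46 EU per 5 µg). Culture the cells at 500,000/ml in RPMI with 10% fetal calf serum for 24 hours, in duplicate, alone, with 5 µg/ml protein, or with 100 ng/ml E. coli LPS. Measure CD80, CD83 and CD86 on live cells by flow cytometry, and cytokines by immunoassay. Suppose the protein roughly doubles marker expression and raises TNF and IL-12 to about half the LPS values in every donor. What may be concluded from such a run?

My first thought is that these are exactly the responses endotoxin produces, so I need to work out how much reaches the cells. At 5 µg/ml of protein, the culture contains 0.46 EU/ml. Using a rough conversion of 10 EU per nanogram, that is about 0.05 ng/ml, some two thousand times less than the LPS control.

That ratio alone doesn't settle it, because 100 ng/ml is probably saturating and serum supplies proteins that help present LPS. Tens of picograms per millilitre can stimulate fresh monocytes. However, six days in GM-CSF and IL-4 strongly reduces surface CD14, and these dendritic cells usually need something nearer nanograms per millilitre for substantial maturation and IL-12 secretion. I could imagine a little TNF or a slight marker shift in a sensitive donor. To give doubled markers and half the LPS cytokine output in all five, the endotoxin would probably have to be roughly ten or more times higher than measured. I therefore think it is at most a minor contributor. An LPS control at 0.46 EU/ml would document that, but I wouldn't hold up the interpretation for it.

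I also wonder about Wolbachia, since this worm carries the symbiont and its lipoproteins could escape both polymyxin and the endotoxin assay. But the bacteria live inside the worm's cells, whereas the sheath is acellular, so substantial carryover would require contamination with larval bodies. Nothing here suggests that, although an extract cannot identify a single active molecule.

I would conclude that the sheath protein preparation matures human monocyte-derived dendritic cells and induces a proinflammatory cytokine response in vitro, reaching about half the LPS values at the doses tested. Residual endotoxin is unlikely to explain it. The run does not establish the receptor involved, the resulting T cell response, or what happens during infection.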